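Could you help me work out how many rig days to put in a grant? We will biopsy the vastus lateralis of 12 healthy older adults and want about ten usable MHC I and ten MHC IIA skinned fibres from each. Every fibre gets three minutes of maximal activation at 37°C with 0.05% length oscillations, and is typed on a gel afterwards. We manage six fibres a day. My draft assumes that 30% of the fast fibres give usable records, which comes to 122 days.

Budget about 66 days. Your 30% yield fits the reputation of fast fibres in the heat, but that fragility appears to depend on protocol. With movements as small as yours, expect about 95% of both types to be usable, provided you prepare them appropriately.

Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions. Activate once at 15°C, relax, reset sarcomere length to 2.65 µm, and warm in relaxing solution. Keep these precautions together, since their separate contributions are unknown. Reject fibres that fit poorly or lose over 10% of their tension.

Your workload then depends mainly on the scarcer type, probably MHC I at roughly 35%:

Fibres per donor = target/[(1 − exclusion fraction) × share].

This gives 31 fibres at 5% exclusion, or 33 at a conservative 12%. Twelve donors at 33 each require 396 fibres, or 66 days.

These yields reflect limited experience in skilled hands and may leave out preparation breakages, so check them against your first donors. If exclusions clearly exceed 12%, examine fixation and handling before cooling the bath.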